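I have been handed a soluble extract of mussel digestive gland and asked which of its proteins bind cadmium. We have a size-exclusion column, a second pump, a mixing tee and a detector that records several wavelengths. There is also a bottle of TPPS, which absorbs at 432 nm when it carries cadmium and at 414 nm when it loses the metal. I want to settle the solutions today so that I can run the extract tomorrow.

The usual choice would be cadmium–TPPS in plain buffer, but proteins can catch the released dye and shift its band toward 432 nm. I could watch a real binder elute and see nothing at 414 nm. I need SDS to suppress that interaction.

I will form the complex from 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH at pH 8.0, then add 0.1% SDS. It goes in at the tee, keeping the column detergent-free, and I will record 225 and 414 nm.

This recipe has little testing behind it, so I will first scan metal-free dye alone, with extract, with SDS and with both. I want the least SDS that keeps the maximum at 414 nm at my heaviest load. Because merging the flows dilutes the detergent and can move the pH, I must also check dye recovery and complex stability after mixing. Lysozyme should read negative, and extract plus EDTA positive.

SDS might disable some binders, so I will collect reagent-free fractions separately for calorimetry.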